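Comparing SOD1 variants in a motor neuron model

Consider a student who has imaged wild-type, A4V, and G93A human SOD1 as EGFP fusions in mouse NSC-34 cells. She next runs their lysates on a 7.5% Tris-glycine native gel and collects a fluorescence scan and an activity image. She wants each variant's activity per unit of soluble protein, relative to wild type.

These images arise differently: only the fusion fluoresces, whereas both fusion and mouse SOD1 clear the stain. Here the two migrate too closely for accurate densitometry, which can conceal a variant's defect.

The student should repeat the experiment with tdTomato fusions, retaining EGFP for imaging and denaturing immunoblots. As evidence for this choice is qualitative, untransfected and inactive G85R fusion lanes must first show no clearing at the fusion positions. She can then calculate background-subtracted fusion clearing divided by corresponding fluorescence, exclude the host band, and scale to wild type on that gel.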